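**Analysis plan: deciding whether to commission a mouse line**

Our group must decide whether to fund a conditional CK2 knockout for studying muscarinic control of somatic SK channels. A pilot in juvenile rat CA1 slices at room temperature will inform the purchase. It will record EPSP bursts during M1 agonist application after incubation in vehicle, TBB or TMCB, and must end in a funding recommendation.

The natural first move is to normalize decay and approve the purchase if TBB eliminates the agonist response. That could fund the wrong mouse. Both inhibitors prolong EPSPs themselves, normalization conceals this, and the response can vanish in TBB while the agonist still roughly halves somatic SK current.

Since the slowing is not consistent between laboratories, we will check raw pre-agonist decay against vehicle at matched voltage and amplitude.

The recommendation will rest on additional perforated-patch recordings in 1 μM TTX and 10 μM XE-991, following at least an hour in 10 μM inhibitor or vehicle. Tails will be measured at −50 mV after 100 ms at +10 mV, before agonist, during it and in 100 nM apamin. After subtracting the apamin-resistant component, we will compare the proportion of current retained in agonist, using confidence intervals.

We will recommend funding if the inhibitors move that proportion toward 1, extend the pilot if estimates are imprecise, and decline if somatic inhibition clearly matches vehicle.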